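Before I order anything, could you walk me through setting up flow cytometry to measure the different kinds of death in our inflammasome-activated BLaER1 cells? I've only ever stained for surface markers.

Order annexin V-APC, its calcium-containing binding buffer and DAPI, assuming you have a violet laser. Avoid FITC and green caspase probes, because BLaER1 cells express GFP.

Pool floating and gently detached cells, spin at 300 g, and resuspend about 100,000 in 100 µL binding buffer. Add 5 µL annexin for 15 minutes at room temperature in darkness, then 300 µL buffer with DAPI (0.5 µg/mL final). Run promptly without washing, fixing or EDTA. Include untreated, LPS-only, staurosporine and single-stain controls, and gate generously, since lysed cells lose scatter and GFP.

Annexin-only cells suggest early apoptosis, but double positives could be pyroptotic, necroptotic or late apoptotic. To distinguish them, sample at 30, 60 and 120 minutes, compare GSDMD knockouts or MCC950 treatment (for NLRP3), and blot for cleaved GSDMD and caspase-3.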